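At a glance, I would have taken a timing score near zero to mean that a neuron ignores rhythmic brain stimulation. Yet it may be firing reliably at two moments half a cycle apart. The score treats these as arrows pointing in opposite directions, and averages them away. Plotting the spike times reveals both peaks.

What I take from this is that a quiet aggregate can be made of large, opposed parts.

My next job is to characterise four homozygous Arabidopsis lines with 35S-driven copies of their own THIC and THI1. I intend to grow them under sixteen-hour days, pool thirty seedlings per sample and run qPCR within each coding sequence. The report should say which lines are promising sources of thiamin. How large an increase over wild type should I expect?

I have an aggregate too, and it will show only the net movement of its parts. My two arrows are the transgene, pushing the count up, and the native gene, which may pull it down. I could see almost no increase and write off the best line.

Nothing in the analogy says that the native genes must fall. That is a particular inference about these plants, where both totals can be near normal with free thiamin up more than tenfold. It extends to THI1, which has no riboswitch to explain it.

Unlike spike times, my readings can't be unmixed by replotting. I need primers unique to each construct's transcript, checked for silence in wild type. I'll also measure thiamin, its monophosphate and its pyrophosphate separately by LC–MS/MS, and base the report on these and the transgene signals.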